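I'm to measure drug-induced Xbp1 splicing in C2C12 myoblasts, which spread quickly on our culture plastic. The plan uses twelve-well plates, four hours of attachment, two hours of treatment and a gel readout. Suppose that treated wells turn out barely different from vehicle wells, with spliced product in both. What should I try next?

I'd be reading a stress pathway straight after disturbing the cells, and preparation can activate the very thing an assay measures. In cotton, the bacteria that deliver reporter genes also induce wound genes, which can mask the stress regulation under study. Replating could be my inoculation, lifting the control until an active drug seems inert.

I can only suspect this in C2C12. In MC3T3-E1, passaging alone causes splicing that follows spreading, peaks near 6 hours and resolves by 24, and avoiding trypsin doesn't help. Before raising the dose, I'll seed at least a day ahead and keep the cells subconfluent. I'll also sample untreated wells at 3, 6, 9 and 24 hours, in three independent runs, and treat only once splicing matches a culture left for 48 hours.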